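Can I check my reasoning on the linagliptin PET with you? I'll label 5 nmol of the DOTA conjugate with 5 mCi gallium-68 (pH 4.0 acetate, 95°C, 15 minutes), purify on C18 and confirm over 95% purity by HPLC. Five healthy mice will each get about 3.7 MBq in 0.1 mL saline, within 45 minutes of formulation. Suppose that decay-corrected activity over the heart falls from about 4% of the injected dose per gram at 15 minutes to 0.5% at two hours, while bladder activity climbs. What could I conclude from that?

The first question is whether the injected material is still the compound that passed HPLC. Acetate and heat promote chelation, C18 removes unbound gallium, and any residual ethanol from elution helps suppress radiolysis. Saline contains nothing that competes effectively with DOTA, whose gallium complex dissociates very slowly. Radiolysis at no more than 185 MBq over 45 minutes should be slight. A substantial fraction would have to break down to explain the curve, whereas a few percent is the plausible scale. Moreover, free gallium binds transferrin and lingers in blood, and colloid collects in liver and spleen. Neither would produce an eightfold cardiac fall with bladder filling.

The cartridge also retains unlabelled conjugate, which is injected with the tracer. Each dose represents roughly 0.1 to 0.3 nmol after allowing for decay and losses. That could occupy some DPP4, given linagliptin's high affinity, so it matters for claims about binding capacity. It is far too little to disturb renal filtration, however, and does not undermine a description of clearance at this dose. Tracer sticking to the syringe would change the absolute percentages, if residual activity went unmeasured, but not their fall over time.

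A region over a mouse heart also contains much chamber blood, particularly with the positron range of gallium-68. The early 4% per gram should therefore be read mainly as circulating tracer.

The reasonable conclusion is that the tracer clears quickly from the cardiac blood pool, is excreted at least partly through the kidneys, and leaves little activity in the healthy heart. An eightfold fall in 105 minutes corresponds to an apparent half-time of roughly 35 minutes, and decay correction means that this is biological clearance. That low background is favourable for imaging cardiac disease, although DPP4 specificity and the chemical form in urine would need separate measurements.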